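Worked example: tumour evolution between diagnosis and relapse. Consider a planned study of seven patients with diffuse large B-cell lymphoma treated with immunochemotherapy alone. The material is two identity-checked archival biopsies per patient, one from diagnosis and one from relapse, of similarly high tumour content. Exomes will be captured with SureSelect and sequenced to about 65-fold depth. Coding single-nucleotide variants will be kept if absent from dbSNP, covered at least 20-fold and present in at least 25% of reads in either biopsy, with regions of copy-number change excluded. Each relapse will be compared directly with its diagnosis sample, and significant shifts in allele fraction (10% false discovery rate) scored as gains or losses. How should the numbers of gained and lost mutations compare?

Both biopsies descend from a common ancestral cell, whose mutations are shared and should show little shift at similar tumour content. Gains are mutations on the branch leading to relapse, while losses are mostly those private to the clone that dominated at diagnosis. The relapse lineage has had extra time to mutate, has been exposed to DNA-damaging treatment and has passed through a bottleneck. That bottleneck matters because a heterozygous variant must occupy at least half the sampled cells to reach 25% of reads. Regrowth from a few survivors lifts their previously rare mutations above this threshold. Losses occur when those survivors branched off before the diagnostic clone acquired its later mutations.

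Archival damage could distort the balance. If the blocks are formalin-fixed, the older diagnostic material may carry more cytosine deamination artefacts, which would appear as losses. These usually occupy only a few percent of reads, however, and few should reach 25% at this depth unless library complexity is very poor.

The lack of matched normal DNA also leaves rare inherited variants in the data, but these should sit near 50% in both biopsies and cancel. Copy-neutral loss of heterozygosity can escape a copy-number filter and shift them, but it produces recognisable regional clusters with shifts in both directions, so it is unlikely to reverse the overall balance. The selection rule itself is symmetrical, since a variant can qualify in either biopsy, and similar purity and depth give comparable power for gains and losses.

Gained mutations should therefore outnumber lost ones overall, and probably in most of the seven patients, with real losses still present. Relapses descending directly from the dominant diagnostic clone should show almost entirely gains, whereas early-diverging relapses may show many of both, occasionally with more losses. The design does not predict an exact ratio.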